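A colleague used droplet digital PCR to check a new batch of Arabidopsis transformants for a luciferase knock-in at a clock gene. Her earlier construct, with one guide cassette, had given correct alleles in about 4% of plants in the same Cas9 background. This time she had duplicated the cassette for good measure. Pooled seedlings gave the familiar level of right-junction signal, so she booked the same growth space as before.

Treating junction signal as yield is routine, but even digital counting includes alleles that are correct at only one end. Duplicating an already effective guide may add no cutting and can cost half or more of the precise events without lowering that signal. She should default to her earlier construct and reserve extra cassettes for poorly targeted loci. Because the evidence is limited and inconsistent across labs, she should check by genotyping individual plants from both constructs with primers outside both arms, then comparing correct full-length alleles per transformant.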